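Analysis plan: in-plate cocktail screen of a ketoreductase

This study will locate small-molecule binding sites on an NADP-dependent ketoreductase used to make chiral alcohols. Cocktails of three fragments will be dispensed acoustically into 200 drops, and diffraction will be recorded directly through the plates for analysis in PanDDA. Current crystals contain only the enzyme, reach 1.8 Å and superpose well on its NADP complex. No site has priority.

Screening datasets will come from crystals regrown with saturating NADP. Without cofactor, its binding loops may vary between wells despite the good superposition, and PanDDA would report this variation as numerous spurious events. We accept losing the NADP pocket to avoid this.

Free NADP, L, will be set so that L/(L + Kd) exceeds 0.95, including after dispensing. Substrates and inhibitors will be omitted. Since the benefit is not established across enzymes, cocktails will proceed only once about 40 solvent-only datasets show bound NADP, ordered loops and no recurring loop events.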